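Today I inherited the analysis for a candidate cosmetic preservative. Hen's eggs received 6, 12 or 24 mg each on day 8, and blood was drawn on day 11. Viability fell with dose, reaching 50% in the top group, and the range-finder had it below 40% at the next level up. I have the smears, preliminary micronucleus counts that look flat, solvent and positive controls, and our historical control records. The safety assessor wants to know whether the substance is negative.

The normal course is to evaluate the day-8 run as it stands, and its weakness is that a very toxic compound can kill the embryos before the dose is high enough to produce micronuclei. That worry applies when strong toxicity sets in below 1 mg/egg. In that case I would range-find again with a single day-9 application. These embryos took 24 mg/egg, far above that mark, so I'll do the ordinary evaluation.

First I'll confirm the design. There are three doses and both controls, and the top dose is properly set by toxicity while keeping viability at 40% or better. The dose-related deaths also show that the substance reached the embryos. I would need analytical proof of exposure only if there were neither toxicity nor micronuclei.

Next I'll make sure the scoring is complete, with 1,000 erythrocytes from each of six viable eggs in every group. Each count x becomes √x + √(x+1) before I take the group means, and the historical figures need to be on the same scale.

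Then I'll check the controls. Our solvent mean may be at most two standard deviations above its historical mean. The positive control may be at most two standard deviations below its own historical mean. If either fails, I can't draw a conclusion from this run.

After that I'll look for an effect in two ways. I'll compare each treated mean with the historical solvent mean plus four standard deviations, and I'll run the one-sided umbrella Williams test at P < 0.05. Either can raise a flag. A flagged increase would also have to lie beyond our historical range and be dose-dependent or reproducible.

If the controls pass and nothing is flagged, I'll tell the assessor that the preservative is negative in this assay up to a toxicity-limited dose of 24 mg/egg. I see no reason to order more eggs.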